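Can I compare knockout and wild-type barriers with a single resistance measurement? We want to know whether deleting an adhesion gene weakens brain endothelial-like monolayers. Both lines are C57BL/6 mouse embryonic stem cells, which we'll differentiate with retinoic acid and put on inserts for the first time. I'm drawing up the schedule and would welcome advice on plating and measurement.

**Best answer:** Most people would start by reading both lines at 48 hours, as in human iPSC work. That risks comparing two half-built barriers. With ESC-D3 mouse cells under one retinoic acid protocol, resistance is below half its final value on day 3 and plateaus near 400 Ω·cm² around day 7. Your lines may run to a different clock, so map each first.

Plate both on 80 µg/mL collagen IV with 20 µg/mL fibronectin, which gives ESC-D3 cells about twice the resistance of laminin-511. Feed daily. Measure at least three inserts per line every day through day 11, correcting against a coated empty insert. Run fluorescein on sister inserts on days 2 and 7. This shows when each line tightens, though not the mechanism.

If wild type stalls below 300 Ω·cm², troubleshoot retinoic acid, coating and seeding before interpreting the knockout. If both peak above 300 by day 2 with little leakage, compare them then. If resistance keeps climbing and leakage declines, compare the lines once each has levelled off.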